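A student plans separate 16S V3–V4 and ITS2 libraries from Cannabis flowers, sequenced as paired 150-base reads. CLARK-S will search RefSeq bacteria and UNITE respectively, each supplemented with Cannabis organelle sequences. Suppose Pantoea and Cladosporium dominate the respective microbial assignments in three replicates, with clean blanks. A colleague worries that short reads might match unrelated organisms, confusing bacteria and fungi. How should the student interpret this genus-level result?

For bacteria and fungi to be confused, reads from one group would have to enter the other's library in quantity and then match a particular genus in the wrong database. Neither step is likely. The libraries are amplified separately with different primers, and bacteria lack the eukaryotic ITS2 region. Each library is then searched against its own appropriate reference.

CLARK-S assigns reads using spaced k-mers, about 31 bases long, that distinguish one reference target from the others. A pair of 150-base reads supplies a couple of hundred such windows, even if the mates do not overlap. Bacterial 16S and fungal ITS2 are unrelated sequences, so a stray read from the wrong group would generally remain unclassified. Occasional chance matches could not make one genus dominate. The main expected off-target material in the 16S library, plant chloroplast and mitochondrial DNA, has its own references to match.

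Short reads do limit the separation of closely related species, but the claim here is at genus level. Agreement among three replicates argues against a sampling accident, and clean blanks argue against reagent contamination. Both genera are also common inhabitants of plant surfaces.

The student should accept the result: Pantoea dominates the bacterial amplicon profile of these flowers, and Cladosporium dominates the fungal one, each measured as a share of the microbial reads assigned within its own library.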